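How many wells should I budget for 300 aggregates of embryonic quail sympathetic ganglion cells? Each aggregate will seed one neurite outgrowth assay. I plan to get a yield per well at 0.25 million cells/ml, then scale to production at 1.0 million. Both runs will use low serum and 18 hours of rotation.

Best answer: Your extrapolation crosses concentrations, so it assumes a constant number of cells per cluster. When clusters share a finite supply and fuse poorly, crowding may instead split that supply into many smaller portions.

If your ganglion cells act this way, multiplying the pilot yield by four would underestimate the count, and your assays would start with less tissue than intended.

Quail enteric neural aggregates give grounds for suspicion. Though self-limiting, they shrink once density exceeds a plateau of about 0.17 to 0.5 million cells/ml, so yield should grow faster than input. Neither that explanation nor its reach to sympathetic cells is established. Pilot both of your densities, tile each whole sample for counts, and size at least 50 aggregates from each. Choose the density that gives a suitable diameter, and divide 300 by its own usable yield per well.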